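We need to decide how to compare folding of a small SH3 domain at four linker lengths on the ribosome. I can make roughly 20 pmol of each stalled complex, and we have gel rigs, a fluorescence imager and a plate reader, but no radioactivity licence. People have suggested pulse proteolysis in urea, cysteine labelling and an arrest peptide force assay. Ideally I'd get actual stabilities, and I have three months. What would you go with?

I'd go with cysteine labelling, measuring how fast a single buried cysteine reacts with PEG-maleimide without urea. SH3 domains have shallow urea transitions that often extend beyond the roughly 3.5 M that ribosomes tolerate, but they usually refold quickly, which suits a rate measurement.

- Make each length with the buried cysteine, plus a matching unfolded version carrying a disruptive core mutation. This reference corrects for shielding by the ribosome. Remove other cysteines and check the isolated variant still folds.
- Detect by western with an N-terminal tag and fluorescent secondary. At about 0.3 pmol per lane, three eight-point time courses use around 7 pmol, leaving room for pilots.
- Start with 1 mM 5 kDa PEG-maleimide at pH 7.2 and 25 °C in thiol-free buffer with 12 mM magnesium. Sample from 15 seconds to an hour, quenching in 50 mM DTT. The unfolded reference will probably need much less reagent.
- Run Bis-Tris gels to preserve peptidyl-tRNA and fit the shifted fraction to an exponential. The ratio of second-order rate constants, test over reference, gives the fraction unfolded, f, and the unfolding free energy is RT ln((1 − f)/f).

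Check that the observed rate scales with reagent concentration, since this analysis needs refolding to outpace labelling. Also compare the isolated domain's labelling stability with a tryptophan fluorescence urea curve, because local opening can make it look less stable. If labelling is too slow to measure, use a mildly destabilised variant throughout.

Spend the first month on constructs and that validation, the second on the four lengths, and keep the third for repeats.

Pulse proteolysis is better for slowly unfolding domains, whereas SH3 may unfold repeatedly during the pulse, and exposed linkers can be cut regardless of folding. The arrest peptide assay is my fallback: it works with fluorescent detection and shows the length at which folding starts, but it won't give you free energies.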